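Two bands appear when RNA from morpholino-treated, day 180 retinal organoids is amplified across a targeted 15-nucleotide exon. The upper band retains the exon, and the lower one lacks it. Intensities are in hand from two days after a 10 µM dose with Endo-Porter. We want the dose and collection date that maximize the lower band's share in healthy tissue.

That share, 100 × skipped / (skipped + full-length), counts old and new transcripts together. Morpholinos alter only new splicing, so it lags behind penetration, endosomal escape and mRNA replacement. Meanwhile, nondividing cells do not dilute the stable oligo. Skipping can therefore rise for weeks, making day two misleading. This explanation is untested, so sample weekly against age-matched controls. Compare single and weekly 10 µM doses, anticipating roughly a third and over half, respectively, at week four. Since toxicity increases from around 25 µM, add time and doses before concentration.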